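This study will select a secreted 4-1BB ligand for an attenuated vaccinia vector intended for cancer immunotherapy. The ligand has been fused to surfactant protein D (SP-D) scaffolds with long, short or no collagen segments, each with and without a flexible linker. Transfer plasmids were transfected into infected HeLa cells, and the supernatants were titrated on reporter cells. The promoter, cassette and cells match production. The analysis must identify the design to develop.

**Shortlisting.** Screen data will only nominate candidates. Collagen-containing fusions can lead after transfection yet be poorly expressed from the genome, despite identical cassettes and cells. We will therefore build the leader and the best active collagen-free design in parallel, whatever the latter's overall rank. It will retain the N-terminal peptide and coiled coil, plus the linker if that helps.

**Comparison.** Production cells will be infected side by side with sequence-verified, titred stocks, matching multiplicity of infection and harvest time. Saved screening supernatants will be assayed alongside.

**Primary endpoint.** Activity per volume will be the dilution factor giving a fixed, unsaturated reporter signal.

**Supporting analyses.** We will calculate the activity ratio between designs in each setting. On reducing immunoblots against a shared epitope, weak bands will indicate low yield, while normal bands with low activity will suggest faulty function or assembly.

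**Decision.** The recombinant with reproducibly higher activity will advance, provided it replicates like the empty vector. Evidence for reversal is confined to one fusion partner in Copenhagen-strain vaccinia, so no correction factor will be applied to screen scores.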